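A pharmacologist would naturally assume that if a sensitive cancer line responds by day six, an unaffected line beside it is resistant. With inhibitors of the enzyme MTAP, however, some unaffected lines become highly sensitive by day twelve, possibly after a spell of compensating with extra enzyme.

A positive control, then, shows that the reagent works. It cannot show that everything else has had long enough.

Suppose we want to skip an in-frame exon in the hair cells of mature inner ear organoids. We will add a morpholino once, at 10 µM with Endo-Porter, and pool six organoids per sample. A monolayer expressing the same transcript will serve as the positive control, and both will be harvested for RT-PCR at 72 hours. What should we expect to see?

This design lets the quickest sample decide when all are scored, so any laggard will be classed as a nonresponder. The monolayer stands in for the sensitive cancer line, and the organoids may be the late ones. We should suspect clear skipping in the first and little in the second, without concluding that hair cells are refractory.

In mature retinal organoids, one low dose can produce skipping that builds to about a third by week four, and weekly dosing can exceed half. The reason is unconfirmed, and inner ear tissue may differ, so check as follows.

1. Begin at 10 µM and measure lactate dehydrogenase release. Retinal organoids show toxicity from 25 µM.
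2. Set up single-dose and weekly arms with age-matched control oligos.
3. Harvest at 72 hours and at weeks one, two and four. Delayed skipping should increase across these.
4. If skipping is weak but rising, add weeks or doses before increasing the concentration.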